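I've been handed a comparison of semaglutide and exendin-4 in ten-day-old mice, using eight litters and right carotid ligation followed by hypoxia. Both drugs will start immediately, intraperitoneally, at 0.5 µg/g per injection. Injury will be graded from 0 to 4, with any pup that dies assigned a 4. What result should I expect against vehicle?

They act on the same receptor, but I'd be sampling two response curves at a single point. If their useful ranges differ, the winner is simply whichever lies nearer that point. I remember this from sensors built on shape-changing DNA: a perfectly good strand can give no signal at the screening temperature, probably because its starting shape depends on warmth.

My screening temperature is the dose. The analogy can't pick the loser, but experience with injured pups does. At 0.5 µg/g, semaglutide can drive blood glucose too low within half an hour, hold it there for a day and increase deaths. Exendin-4 doesn't, for unknown reasons. So I expect exendin-4 to protect and semaglutide to look ineffective, probably because hypoglycaemia worsens the injury while every death adds a maximum score. We might easily blame poor brain entry.

I'll ask for glucose readings in injured pups first, before dosing and at 30 minutes, 2 hours and 24 hours. Then I'll propose vehicle, 0.5 and 0.25 µg/g semaglutide, each with and without 2 mg/g oral glucose, reporting deaths and survivors' scores separately. The single lower dose with glucose is where I'd most expect protection.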